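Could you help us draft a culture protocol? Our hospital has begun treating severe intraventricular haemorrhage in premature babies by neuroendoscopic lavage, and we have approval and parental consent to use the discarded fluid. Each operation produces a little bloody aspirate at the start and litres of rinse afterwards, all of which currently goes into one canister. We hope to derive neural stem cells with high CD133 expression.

Culturing that canister would probably give you a needlessly low CD133 percentage, which you might blame on the donor. Rinse-derived cultures reach less than half the positive proportion of those from undiluted fluid, despite weeks of expansion.

Change the collection first. Have the surgeon gently aspirate from the outflow channel into a 50 mL syringe before any irrigation, then cap and label it. Keep all rinse out of this sample.

Pellet it promptly at 370 × g for 10 minutes, leaving the erythrocytes in. Plate on Matrigel in DMEM/F12 supplemented with N2, B27, nonessential amino acids, antibiotics, heparin (2 µg/mL), EGF and FGF2 (20 ng/mL each), and LIF (10 ng/mL). Refresh the medium at 24–48 hours, and reseed at 12,000 cells/cm² when splitting.

By passage 3, roughly six cells in ten should carry CD133, with considerable donor spread, and CD45 should be absent. Enrich magnetically afterwards if necessary. The supporting evidence is narrow and concerns purity rather than total yield, so grow your early donors' rinse separately and compare at matching passages.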